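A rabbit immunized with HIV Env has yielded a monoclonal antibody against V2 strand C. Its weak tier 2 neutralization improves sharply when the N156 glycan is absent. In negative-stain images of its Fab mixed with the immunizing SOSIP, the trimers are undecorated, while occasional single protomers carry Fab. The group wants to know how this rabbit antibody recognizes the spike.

Repeat the imaging with an otherwise stabilized N156Q trimer. The reason follows from how particles become class averages.

Suppose a fraction f of unliganded trimers is occluded-open, meaning assembled with outward-rotated protomers, and only that state admits Fab. In a simple one-site model, with free Fab concentration C and open-state dissociation constant K, the bound fraction is fC/(K + fC). When f is tiny, too few complexes exist to form a class. A stray protomer has no obstructing neighbors, so its occupancy is roughly C/(K + C). Empty trimers beside bound protomers can thus arise without Fab breaking anything.

The remedy is to raise f. The N156 glycan helps hold the apex shut, and the neutralization gain suggests that removing it improves access.

This argument requires assembled protein, yet some N156 mutants yield more non-native particles and bind PGT145 weakly. Check binding before PGT145 purification, substitute 2G12 if necessary and reactive, then run size exclusion and verify trimers by EM before adding Fab.

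The sparse evidence comes from macaque antibodies, so test the prediction by imaging mutant and parent with your Fab side by side.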